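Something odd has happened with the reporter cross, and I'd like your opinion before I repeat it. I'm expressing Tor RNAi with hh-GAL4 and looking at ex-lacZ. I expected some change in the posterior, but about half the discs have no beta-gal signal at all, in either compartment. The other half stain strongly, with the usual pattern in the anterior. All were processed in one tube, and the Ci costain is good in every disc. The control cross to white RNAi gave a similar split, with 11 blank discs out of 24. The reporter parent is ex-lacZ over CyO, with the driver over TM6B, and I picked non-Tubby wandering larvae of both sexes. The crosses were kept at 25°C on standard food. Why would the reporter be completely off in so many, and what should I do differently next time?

The blank discs almost certainly came from larvae that inherited CyO instead of ex-lacZ. Picking non-Tubby larvae selects for the driver, but Curly can't be scored until adulthood, so half your larvae should lack the reporter. Your 11 of 24 in the control fits that, and the good Ci stain in a shared tube argues against a staining problem.

For the next round:

1. Rebalance ex-lacZ over a CyO carrying a larval fluorescent marker, such as Act-GFP or Dfd-YFP, and pick nonfluorescent, non-Tubby larvae. Alternatively, use a linked SM5-TM6B balancer so that selecting against Tubby covers both chromosomes.
2. If you'd rather not wait, repeat the same cross, dissect twice as many, and exclude discs with no anterior beta-gal. Keep the stock balanced, because ex-lacZ disrupts expanded and isn't practical to use homozygous.
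3. Use Ci to mark the anterior, and compare the posterior to anterior beta-gal ratio between Tor and white RNAi. Measure mean nuclear intensity in matched pouch regions, since Tor knockdown should shrink the posterior cells and compartment.

You may not need to repeat it to get a first answer. The stained discs are the genotype you wanted, so quantify those now. Beta-gal is stable, so if the ratio barely moves, an expanded in situ would be a more direct check. Since ex-lacZ can miss TOR inhibition at 25°C, also try 29°C for stronger knockdown, and fj-lacZ or a diap1 enhancer reporter, before concluding that Yorkie output is unchanged.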